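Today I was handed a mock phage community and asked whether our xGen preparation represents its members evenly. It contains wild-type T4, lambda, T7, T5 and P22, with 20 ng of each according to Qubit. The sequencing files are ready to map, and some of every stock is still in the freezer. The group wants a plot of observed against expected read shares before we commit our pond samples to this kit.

I could draw the expected line at 20%, but that would blame the kit for any error in the masses. T4's cytosines are hydroxymethylated and glucosylated, and Qubit seems to register about a third of such DNA. My 20 ng may really be nearer 60 ng. Since xGen ligates single strands and handles this DNA fairly well, I should anticipate too much T4, roughly two to three and a half times nominal for a minority member. My instinct that modified DNA vanishes belongs to multiple displacement amplification, with a milder loss under tagmentation.

First I will clean the stocks thoroughly so that RNA and free nucleotides cannot inflate absorbance. Then comes the measurement that matters most: I will read every stock by both absorbance and Qubit and take the concentration ratio. Dividing each ratio by the typical ratio of the four ordinary genomes gives me its correction, k.

Next I will multiply each recorded mass by its k and divide by the sum of those products. Provisionally using 3 for T4 and 1 elsewhere, I get 60/140, or about 43%, for T4 and 20/140, or about 14%, for each of the rest. Those four will look depleted just because the total grew. I need no length adjustment unless someone asks for genome copies.

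Then I will map the reads and plot them against the corrected values. If T4's excess matches, I will attribute it to quantification.

I should state that dye interference is an inference from thin evidence, and absorbance has faults too. My prediction could run high if ligation still penalizes T4 somewhat. To find out, I can sequence two absorbance-balanced pools, one with wild type and one with a less modified T4. I will build future mocks by absorbance as well, and leave k out of their predictions.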